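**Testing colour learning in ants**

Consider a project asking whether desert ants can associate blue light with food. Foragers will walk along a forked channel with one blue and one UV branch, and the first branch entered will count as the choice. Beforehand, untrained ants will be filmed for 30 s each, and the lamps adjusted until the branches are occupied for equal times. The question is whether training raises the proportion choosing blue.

Occupancy combines arriving with lingering, so equally occupied branches need not be chosen first equally often. Walking honey bees mostly pass over time-matched UV at first and favour it later. For ants, where this is not established, rescore about 70 to 100 individuals' calibration films for first entry and, separately, position each second. Keep the lamp settings if both are balanced. Otherwise, calibrate on first entries across several intensity ratios and confirm with new ants. Either way, judge trained ants against controls given equal light exposure, instead of against one half.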